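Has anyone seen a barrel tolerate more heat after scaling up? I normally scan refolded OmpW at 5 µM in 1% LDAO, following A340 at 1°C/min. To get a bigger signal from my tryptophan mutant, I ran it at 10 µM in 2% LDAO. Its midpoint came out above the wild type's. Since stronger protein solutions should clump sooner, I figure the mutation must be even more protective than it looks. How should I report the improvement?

Hold off on reporting one, because the bias may run the other way. Your rule about stronger solutions is a good expectation when detergent stays constant, but you doubled that too. For a barrel in LDAO, doubling both can raise the midpoint with no mutation at all. The gain from detergent apparently exceeds the penalty from protein, although the ratio stays near 8,600:1 and micelles already far outnumber barrels.

Spare micelles might keep partly unfolded molecules apart, but that is unproven. The trend itself has a small evidence base and may not carry over to helical proteins, bilayers or denaturing detergents. Here is how to check it for OmpW.

Start with two wild-type series. In one, keep 1% LDAO and take protein from 5 to 25 µM. In the other, keep your ratio and cover an eightfold range, from 2.5 µM with 0.5% LDAO to 20 µM with 4%, including both of your present recipes. Do not skip either, as the first may slope down while the second slopes up.

Look at circular dichroism and oligomer content before heating. Low ratios can bring oligomers, and low absolute detergent can alter the fold.

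Next, scan each series at three or four speeds between 0.5 and 5°C/min, blanking with the corresponding LDAO concentration. Fit A(T) = A0 + ΔA/[1 + exp((Tm − T)/w)], in which A0 and ΔA set the baseline and step, Tm is the midpoint and w sets the width. Leave Tm blank wherever no transition appears.

Plot Tm against concentration and speed, and settle on a low concentration with good folding, full transitions and straight-line trends. Your original recipe is a likely choice. Now run both proteins at exactly that protein concentration, LDAO concentration and speed, using independent refoldings. Add melts at 215 nm as a separate check, expecting them to read several degrees higher.

If the gap survives, report it as a shift in apparent aggregation midpoint under those conditions. It does not measure equilibrium stability.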